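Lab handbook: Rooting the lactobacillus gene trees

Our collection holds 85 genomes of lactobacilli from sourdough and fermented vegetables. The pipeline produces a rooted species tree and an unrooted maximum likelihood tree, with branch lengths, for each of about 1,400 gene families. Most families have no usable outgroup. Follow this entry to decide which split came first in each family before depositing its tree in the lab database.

1. Root by minimal ancestor deviation (MAD), which tolerates horizontal transfer and tree error. Minimize the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i,j, where a is their ancestor and d is path length.
2. Reconcile with the species tree and count transfers per leaf, because heavy transfer drives reconciliation roots toward the tips.
3. Up to roughly 0.05 (0.1 for nearly error-free trees), reroot by parsimonious reconciliation with loss/duplication/transfer costs of 1/2/5, which places roots better than the default 1/2/3.
4. Otherwise keep MAD, because even tuned reconciliation does worse there.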